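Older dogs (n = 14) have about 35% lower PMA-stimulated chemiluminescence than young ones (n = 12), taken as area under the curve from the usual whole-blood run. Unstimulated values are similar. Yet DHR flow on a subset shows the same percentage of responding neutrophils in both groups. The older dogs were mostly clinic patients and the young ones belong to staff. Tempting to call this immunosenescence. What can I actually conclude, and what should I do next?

You can conclude that blood from the older group gives less light after PMA, but not yet that age is responsible or that their neutrophils are weaker. Age is confounded with being a patient, so illness, medication, stress and sample handling are all candidates.

Start with the data you have. Divide each area under the curve by the neutrophil count and check haematocrit, since haemoglobin absorbs the light. Then look at diagnoses, drugs (especially steroids, NSAIDs and sedatives), time to assay and whether the groups were run on different days. Compare peak height and timing too, because a delayed response can lose area in a fixed window.

The DHR result doesn't contradict yours. PMA turns nearly all neutrophils positive even if each produces less oxidant, so reanalyse for median fluorescence. Lower intensity would support a weaker burst per cell. Similar intensity would point towards cell numbers, quenching, plasma antioxidants or extracellular oxidant release, although a small subset could miss a real difference.

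Next, recruit healthy older dogs from staff or similar households, roughly matched for size and sex. Run both ages together at a fixed time after sampling, with blood counts and DHR on all. If the gap persists per neutrophil, confirm it in isolated cells at equal numbers, adding opsonised zymosan as a second stimulus. That would justify reporting an age-associated decline in oxidative burst.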